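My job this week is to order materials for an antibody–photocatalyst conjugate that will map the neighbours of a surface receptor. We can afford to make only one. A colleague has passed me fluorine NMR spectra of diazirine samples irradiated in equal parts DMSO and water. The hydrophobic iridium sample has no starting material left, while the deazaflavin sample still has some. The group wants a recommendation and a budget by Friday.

The budget depends on the ranking, and I cannot trust the ranking yet. Our antibody will work in buffer, whereas these samples were half DMSO. Excited deazaflavin converts that solvent into dimethyl sulfone, which shortens the catalyst's life. The leftover diazirine may simply mark where it died.

Before ordering, I need deazaflavin retested in PBS, with nothing beyond the 2% DMSO that the stocks bring. I will use 10 µM catalyst and 100 µM diazirine, alongside a water-soluble iridium analogue. Both get 10 minutes of argon, then 450 nm light for 1, 2, 5 or 15 minutes. Dividing each diazirine-to-standard integral ratio by that of an unlit sample gives me the fraction remaining.

This effect has limited evidence behind it, so I will repeat the old condition too, looking for lost catalyst absorbance and a sulfone proton signal near 3.1 ppm.

Even a tie by NMR would not settle the purchase, because iridium may still tag protein more strongly. My recommendation will follow an albumin labelling test in aerated buffer.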